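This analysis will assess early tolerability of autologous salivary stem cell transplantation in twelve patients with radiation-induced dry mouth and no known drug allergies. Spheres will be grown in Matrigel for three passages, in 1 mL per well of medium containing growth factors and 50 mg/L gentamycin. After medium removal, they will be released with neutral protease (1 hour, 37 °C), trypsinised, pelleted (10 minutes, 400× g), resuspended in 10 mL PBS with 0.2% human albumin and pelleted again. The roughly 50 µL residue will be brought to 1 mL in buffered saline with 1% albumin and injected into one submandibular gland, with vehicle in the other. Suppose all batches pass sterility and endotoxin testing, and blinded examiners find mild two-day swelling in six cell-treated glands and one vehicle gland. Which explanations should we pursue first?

Both glands receive a needle, the same fluid and the same albumin, so we can use the vehicle side to gauge swelling from the injection itself. Six against one is suggestive in twelve patients, and points us towards whatever travels with the pellet.

Could that be gentamycin? Each well starts with 50 µg. Let's pessimistically assume that the first pellet sits in 50 µL of undiluted medium, containing 2.5 µg. The 10 mL wash cuts that about 200-fold, leaving roughly 12 ng in the injection, before we credit any dilution by protease or trypsin. Cells may retain some, but even a hundred times our estimate is only about a microgram, whereas milligrams are injected locally in clinical use. Irritation is implausible, as is unsuspected allergy in half our patients. The soluble enzymes go through the same wash, and tissue inhibitors further limit trace trypsin, so they also rank low.

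Matrigel is harder to dismiss by dilution, because fragments can sediment and mouse laminin can remain bound to cells. Two digestions should remove most of it, so enough would have to survive both to provoke visible inflammation. That makes it a reasonable secondary candidate. The cells, by contrast, arrive at full dose, freshly trypsinised, and many will probably die and release inflammatory contents. Mild oedema lasting two days fits that well, while the clean release tests and quick resolution argue against infection or endotoxin.

We should first pursue a transient innate response to the cells and their debris, including brief obstruction of small ducts by clumps, and then residual Matrigel. We can compare swelling with cell dose, viability and aggregation, ask whether it worsened at meals, and assay retained product for mouse laminin. Gentamycin carryover does not merit early investigation or a change of medium.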